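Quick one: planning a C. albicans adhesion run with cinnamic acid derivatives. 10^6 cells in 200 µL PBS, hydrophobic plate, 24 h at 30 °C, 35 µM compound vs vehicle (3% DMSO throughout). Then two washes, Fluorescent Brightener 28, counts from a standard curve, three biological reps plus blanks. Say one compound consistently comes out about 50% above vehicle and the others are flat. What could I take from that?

You could reasonably conclude that this compound increases wash-resistant attachment of C. albicans to hydrophobic plastic by about half, while the others have no detectable effect at 35 µM. DMSO is matched throughout, and the flat derivatives argue against a general effect of adding this class of compound.

I did wonder whether the extra signal could be growth, with the yeast feeding on the compound. But each well contains only 7 nmol, roughly 1–1.5 µg, against roughly 20 µg of cell dry mass, and PBS supplies no nitrogen. Even complete consumption would add only a few percent. Brighter staining per cell is also an unlikely explanation, since starved cells have limited means to build that much extra wall, and the washes remove free compound before you read.

I'd report the ratio to vehicle with its spread across the three replicates and call it increased adhesion in buffer, since biofilm development needs growth medium. A dose series on that compound would be the natural next experiment.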